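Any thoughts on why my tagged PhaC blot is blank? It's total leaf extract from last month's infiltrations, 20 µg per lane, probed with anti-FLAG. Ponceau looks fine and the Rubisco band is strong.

My first suspect is the FLAG detection, unless a positive control worked on that membrane. Ponceau and Rubisco show that loading and transfer were fine, but say nothing about the antibodies. I'd consider these causes in order:

1. An antibody or the substrate has failed. Dot a known FLAG protein and some primary antibody onto membrane and probe as usual. If only the primary spot develops, replace the anti-FLAG. If neither does, replace the secondary or ECL, and keep azide away from HRP.

2. Expression was too low or had faded. If you harvested at around two weeks to let cytosolic PHB build up, the enzyme may be undetectable even in leaves containing polymer, so don't reject the construct on this blot. Confirm that the tag is in frame, with no intervening stop codon, then reinfiltrate with P19 and take blot samples at days 3 and 5.

3. PhaC was lost in a clearing spin, since it binds PHB granules and can aggregate. Heat frozen leaf powder directly in SDS sample buffer, and compare supernatant and pellet from your usual preparation.

4. The protein degraded in storage, which is likelier if you kept extracts at −20 °C. Extract afresh with protease inhibitors.

You can separate most of these on one gel by running a FLAG control, old extract, direct SDS extract, pellet and uninfiltrated leaf. Start with anti-FLAG at 1:1,000 overnight at 4 °C. Cupriavidus PhaC runs near 65 kDa, just above Rubisco. If only the control appears, enrich on anti-FLAG beads or move the tag to the other end.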